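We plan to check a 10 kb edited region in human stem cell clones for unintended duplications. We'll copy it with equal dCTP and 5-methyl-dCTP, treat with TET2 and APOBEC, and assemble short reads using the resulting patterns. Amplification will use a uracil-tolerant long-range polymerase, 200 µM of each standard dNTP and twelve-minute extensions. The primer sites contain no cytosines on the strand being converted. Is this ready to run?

Most people would worry about conversion spoiling the primer sites, but yours have no cytosines to lose.

I'm more concerned about what lies between them. You are extensively changing a long template and then returning to everyday copying conditions. A treatment can leave a molecule intact and informative while making it harder to reproduce, and even a modest loss per round becomes severe over many rounds.

Your post-conversion PCR is that return to everyday conditions. At about 10 kb, it can produce little or no full-length DNA with standard dNTPs. You would lose the assemblies, and might even read a missing band as evidence that editing had disrupted the locus.

Make one change before running it: supply 5-methyl-dCTP in the final PCR too. Templates that otherwise fail can amplify efficiently with it, and because it pairs with G, the patterns remain as they were. The mechanism is unknown, and the evidence is qualitative and limited to one region. Replace your 200 µM dCTP with 100 µM dCTP and 100 µM 5-methyl-dCTP, leaving the other three alone, and check that your enzyme incorporates it. Try both mixes on converted DNA from the unedited parent line, sampling between 15 and 30 cycles. Move on to the clones when the methylated reaction gives a clear full-length band.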